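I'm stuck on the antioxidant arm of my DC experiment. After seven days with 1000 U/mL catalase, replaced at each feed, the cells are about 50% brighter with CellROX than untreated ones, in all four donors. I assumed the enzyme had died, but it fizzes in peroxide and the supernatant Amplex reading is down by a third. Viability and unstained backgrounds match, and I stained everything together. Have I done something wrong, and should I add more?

Nothing here suggests a mistake, and I wouldn't add more. Your catalase is active, but days of removing extracellular peroxide can raise oxidants inside monocyte-derived DCs.

I'd consider these causes, in order:

1. The cells are making more oxidants, possibly to compensate for peroxide loss. Culture them with and without catalase, each with vehicle, the NADPH oxidase inhibitor DPI (10 µM) or the mitochondrial antioxidant MitoQ (20 nM), titrating to preserve viability. If lowering CellROX reverses catalase's effect on your phenotype, that implicates increased oxidants. Neither CellROX nor DPI is specific enough to identify the oxidant or its source.

2. The cells differ in size, mitochondrial content or antioxidant defences. Check scatter in your existing files and compare CellROX in size-matched gates, then stain for CD14, CD1a and mitochondrial mass with MitoTracker Green. If CellROX tracks size or mass, report them together.

3. The catalase contains endotoxin, which activates DCs and can raise ROS. Look for increased CD83 and CD86, test the stock, and change to a low-endotoxin preparation if it's positive.

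4. The cells retain more dye. If the gap persists with a strong oxidant challenge, suspect loading and check with an independent readout.

Also compare untreated cells against 100, 300 and 1000 U/mL, plus heat-inactivated enzyme at the top dose. A rise that survives inactivation implicates a contaminant or the protein itself. One that needs active enzyme and recurs with a clean preparation is probably real adaptation.

If you need this arm to lower intracellular oxidants, try MitoQ, PEG-catalase or Trolox and verify with the GSH/GSSG ratio. Meanwhile, describe the current treatment as lowering extracellular peroxide and raising the intracellular oxidant signal.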